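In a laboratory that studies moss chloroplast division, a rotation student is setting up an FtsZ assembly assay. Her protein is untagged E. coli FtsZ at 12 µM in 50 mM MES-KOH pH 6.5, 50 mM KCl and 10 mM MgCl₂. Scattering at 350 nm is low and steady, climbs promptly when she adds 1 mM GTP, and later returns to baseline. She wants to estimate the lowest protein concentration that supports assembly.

Question 1. Does anything about this sample call for a different buffer?

No, it does not. Recombinant Physcomitrella FtsZ1-2 and FtsZ2-1 aggregate at acidic or neutral pH and at higher salt, which is why they are assayed in sodium-free glycine at pH 10. Her protein comes from E. coli and assembles well in conventional buffers. She should keep the MES mixture.

Question 2. How should she interpret the trace?

The ordinary reading applies. The quiet baseline is consistent with soluble protein, the rise reflects polymerization, and the decline reflects disassembly as GTP runs out. A parallel sample given GDP provides a routine control and should stay near baseline.

Question 3. How can she obtain the threshold concentration?

She should repeat the reaction across a protein dilution series, holding temperature, buffer and GTP constant. She then plots the baseline-subtracted plateau against protein concentration and fits the rising linear portion. Its intercept on the concentration axis estimates the critical concentration, provided that the degree of bundling stays similar across the series.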